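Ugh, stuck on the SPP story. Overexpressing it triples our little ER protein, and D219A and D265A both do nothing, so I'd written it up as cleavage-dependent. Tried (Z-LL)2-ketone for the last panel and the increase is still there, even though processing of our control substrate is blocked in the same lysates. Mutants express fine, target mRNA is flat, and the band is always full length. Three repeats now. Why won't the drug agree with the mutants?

The drug may be right: my best bet is that SPP stabilizes your protein by binding it, without cleaving it. More full-length protein, flat mRNA and no fragment all fit. The catalytic aspartates may also help bind and protect an uncleaved partner, so both mutants could fail for the same reason, unrelated to cleavage.

To separate the two functions, mutate the PAL motif in transmembrane segment nine, keeping both aspartates. Choose a substitution that expresses and localizes normally but doesn't cleave your control substrate. If it still triples your protein, cleavage isn't required. Failure is less informative, since PAL mutations may also disrupt binding.

Alongside that, compare vector, wild type and all three mutants by cycloheximide chase (try 0 to 8 hours) and co-IP in 1% digitonin, correcting for target abundance. Binding and slower turnover with only wild type and the PAL mutant, especially if both survive the drug, would support a noncatalytic role.

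The other serious possibility is timing. If the drug went on after the protein had accumulated, a long-lived pool could persist even though control processing is blocked. Add it from transfection or induction onward, refresh it, and include vector cells with and without drug. Residual activity is less likely given your control, but a dose series and a second inhibitor, such as L-685,458, would address it. If continuous inhibition abolishes the increase without disrupting binding, SPP may instead be cleaving something that controls your protein's degradation.

For now, replace "cleavage-dependent" with "requires the catalytic aspartates but is insensitive to (Z-LL)2-ketone under these conditions", and keep the panel.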